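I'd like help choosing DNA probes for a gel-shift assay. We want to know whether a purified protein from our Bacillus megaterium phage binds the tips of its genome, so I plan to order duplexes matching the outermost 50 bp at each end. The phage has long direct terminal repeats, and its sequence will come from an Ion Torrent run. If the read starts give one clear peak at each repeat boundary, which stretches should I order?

For Bacillus phages with long terminal repeats, a clear Ion Torrent read-edge peak can be about 75 bp inward of the actual tip, even where coverage steps at the same base. The inferred repeat is then too short, and a 50 bp probe designed from that peak would contain none of the sequence you mean to test. A negative gel shift would tell you nothing about binding at that end.

Hold the duplex order and buy two sequencing primers first. Each should lie within the repeat, 150–250 bp from its candidate boundary, and point outward. Use them for run-off Sanger sequencing on DNA extracted from virions. Do both ends, as one can be correct while the other is displaced.

At each tip, the trace should drop to about half height and show an extra A, which Taq adds without a template. Walk on with another primer if you see neither. Take the last base before that A as the terminal base, count 50 bp inward including it, and order those two duplexes.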